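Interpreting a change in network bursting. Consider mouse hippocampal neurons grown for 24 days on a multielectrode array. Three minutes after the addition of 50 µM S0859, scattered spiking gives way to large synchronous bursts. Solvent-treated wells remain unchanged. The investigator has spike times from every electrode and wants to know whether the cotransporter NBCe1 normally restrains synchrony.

Synchronous bursting within minutes is just what a GABA-A antagonist produces. This dose of S0859 can silence those receptors while glutamatergic excitation continues, so the bursts alone cannot implicate NBCe1.

Because the supporting evidence is sparse, measure isoguvacine-evoked conductance in sister cultures under tetrodotoxin, comparing drug with solvent. Reproduce any loss with titrated gabazine and look for similar bursting. Then delete NBCe1. A role for it requires that deletion reproduce the synchrony with GABA-A conductance preserved. Meanwhile, report that receptor inhibition and transporter inhibition have not been distinguished.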